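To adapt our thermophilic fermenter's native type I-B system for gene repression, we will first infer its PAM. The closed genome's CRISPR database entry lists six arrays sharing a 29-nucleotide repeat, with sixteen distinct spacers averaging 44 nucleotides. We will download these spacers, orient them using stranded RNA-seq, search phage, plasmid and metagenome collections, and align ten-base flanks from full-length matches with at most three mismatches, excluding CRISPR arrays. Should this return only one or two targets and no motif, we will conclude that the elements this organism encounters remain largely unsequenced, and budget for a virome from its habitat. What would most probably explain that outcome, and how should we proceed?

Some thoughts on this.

Undersampled viruses are a common reason for poor spacer matching, and sixteen queries could easily return just one or two targets. Orientation cannot explain it, since searches cover both strands, and ten bases of flank is ample for a type I PAM. Before blaming the collections, though, I want to look at the downloaded spacers, which are the product of software deciding where each repeat ends.

An average of 44 nucleotides is long for type I-B, where I would expect roughly 35 to 38. Your repeat and spacer add up to 73, which also fits a 37-nucleotide repeat with a 36-nucleotide spacer, a familiar arrangement. If one end of the repeat varies between copies, an array finder could keep only the conserved 29 bases and assign about eight repeat bases to every spacer.

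That would defeat your search. Eight extraneous bases would contribute about six mismatches against a perfect protospacer, so your full-length filter would reject nearly all real targets. Any survivor would have one flank displaced, possibly hiding the PAM inside the supposed match. Sixteen spacers across six arrays is also sparse, which makes me wonder whether variant repeats were missed altogether.

I therefore think misplaced repeat boundaries are the likeliest explanation, although lengths alone cannot prove it. Re-extract the arrays from the genome and align whole repeat and spacer units, looking for nearly conserved columns at the spacer ends and overlooked units nearby. Then search with the corrected spacers and take flanks from the new boundaries. Hold the virome budget unless verified spacers still find almost nothing.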